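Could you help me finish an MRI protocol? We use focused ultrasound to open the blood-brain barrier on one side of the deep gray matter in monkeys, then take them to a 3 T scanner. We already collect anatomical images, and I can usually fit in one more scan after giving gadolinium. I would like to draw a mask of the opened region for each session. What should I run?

Spend that slot on T1-SPACE (3D variable-flip-angle turbo spin echo). Start from the vendor's T1 preset, set TR near 700 ms and TE near 6.4 ms, then register the image and trace the enhancement.

You have two obstacles: anatomical contrast masks weak leaks, and the blood still carries gadolinium. Replacing MPRAGE with FLASH addresses only the first. SPACE additionally darkens moving blood, so fewer vessels enter your mask. Slow veins may persist, so view candidates in three planes.

Not every lab finds a benefit, so test it against gradient echo in your first sessions, swapping the order.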